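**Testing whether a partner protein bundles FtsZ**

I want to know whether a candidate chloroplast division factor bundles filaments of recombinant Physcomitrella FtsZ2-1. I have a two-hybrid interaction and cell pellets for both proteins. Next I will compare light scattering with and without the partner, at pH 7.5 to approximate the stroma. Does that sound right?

**Best answer**

Change the buffer first. This moss FtsZ aggregates near neutral pH, which could pass for bundling, and extra KCl also precipitates it. Keep it alkaline from lysis onward, then assay 7.5 µM in sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, adding 5 mM GTP at 25 °C. The solubility evidence is limited and does not cover your partner, so check that each protein stays in the supernatant after centrifugation. Include partner-only and no-GTP controls, and confirm bundles by microscopy. Binding at pH 10 may differ from binding in chloroplasts.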